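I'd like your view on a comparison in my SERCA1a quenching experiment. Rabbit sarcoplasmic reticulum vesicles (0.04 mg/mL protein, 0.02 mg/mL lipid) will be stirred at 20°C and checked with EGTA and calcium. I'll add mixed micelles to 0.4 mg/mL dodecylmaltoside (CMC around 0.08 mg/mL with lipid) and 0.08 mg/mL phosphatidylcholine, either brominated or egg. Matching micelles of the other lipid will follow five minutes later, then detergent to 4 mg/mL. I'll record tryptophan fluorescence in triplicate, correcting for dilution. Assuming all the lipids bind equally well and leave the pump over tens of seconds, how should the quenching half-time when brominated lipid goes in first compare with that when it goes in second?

I'd expect similar half-times, tens of seconds in both orders, with a smaller fluorescence drop when the brominated lipid goes in second.

Quenching needs brominated chains next to the transmembrane tryptophans, so an unlabelled lipid must leave first. That is native lipid in one order and mostly egg phosphatidylcholine in the other, and on your assumption they leave at the same rate.

The first addition also has to dissolve the vesicles, so could that set the pace? You have about 0.32 mg/mL detergent above the CMC for 0.10 mg/mL total lipid, or roughly five detergent molecules per lipid. That is enough to solubilise them, and such dilute, protein-rich vesicles should break up within seconds with stirring. Breakup would need to take tens of seconds to compete with exchange, so I'd expect at most a small effect on the start of the trace.

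What changes more is the endpoint. Added first, brominated lipid makes up about 80% of the lipid, whereas added second it makes up about 44%. Quenching isn't strictly linear with occupancy, so the half-times needn't match exactly, but the same departure rate governs both. Adding egg lipid after brominated lipid should give a partial recovery on a similar timescale, and the two orders should converge because their compositions are then identical. Raising detergent to 4 mg/mL should restore much of the remaining fluorescence as it replaces lipid around the pump.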